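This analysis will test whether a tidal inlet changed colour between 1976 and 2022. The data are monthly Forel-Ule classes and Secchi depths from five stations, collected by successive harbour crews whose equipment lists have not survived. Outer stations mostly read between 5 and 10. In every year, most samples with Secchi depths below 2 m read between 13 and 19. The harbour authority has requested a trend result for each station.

False browning can arise when early crews carry only the Forel set (1-11) and later ones add the Ule set (12-21). Its sign is a run of years in which turbid water almost never reaches 12. Here, turbid samples extend well into the Ule classes every year, so that set was in use throughout and no period needs excluding on this ground. We will retain all years, apply routine quality checks, and run a seasonal Kendall test at each station, allowing for serial correlation. Any trend will be reported as a change in water colour.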